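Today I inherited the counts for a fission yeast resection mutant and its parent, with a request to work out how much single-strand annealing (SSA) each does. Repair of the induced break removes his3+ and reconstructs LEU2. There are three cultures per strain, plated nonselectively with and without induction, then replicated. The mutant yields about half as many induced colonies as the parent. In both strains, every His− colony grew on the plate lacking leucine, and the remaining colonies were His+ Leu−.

Comparing raw Leu+ totals would confuse how many cells survived with how the survivors were repaired. The mutant has fewer colonies overall, so I need those two quantities separately.

Can I trust the phenotypes? They mislead when a colony carries rebuilt LEU2 but fails to grow without leucine. It then appears as His− Leu− and is liable to be called end joining, which is why that class needs sequencing, particularly in a resection mutant. But here every His− colony is Leu+. There are no double negatives for SSA products to hide among, so there is nothing to reassign. I will score the plates in the ordinary way.

1. For each culture, I will divide colonies by cells plated, allowing for dilution. Survival is the induced plating efficiency divided by the uninduced one. This also shows whether the mutant just plates poorly without any break.
2. I will count His− Leu+ colonies as SSA and divide by all colonies on the corresponding master plate.
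3. I will calculate the same fraction for the uninduced plates and correct for that background, since some cells may have recombined before induction.
4. I will list His+ Leu− colonies as having retained the marker. Their phenotype does not distinguish an uncut site from one that was cut and rejoined.
5. I will plot survival and SSA among survivors side by side, showing all three cultures and their mean. The culture is my unit of replication.

If survival falls while the SSA share holds, I will write that the mutant survives the break less often and that its survivors use SSA in the usual proportion. Endpoint colonies do not tell me how quickly repair happened, so I will make no claim about speed. The question I was given can be answered from the counts already on my desk.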